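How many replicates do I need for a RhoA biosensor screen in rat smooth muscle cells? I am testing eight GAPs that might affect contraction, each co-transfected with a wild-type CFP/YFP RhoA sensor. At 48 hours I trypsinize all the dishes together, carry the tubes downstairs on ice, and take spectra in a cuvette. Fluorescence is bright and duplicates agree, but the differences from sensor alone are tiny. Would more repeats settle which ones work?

Before adding repeats, find out whether your sensor is still on when it reaches the cuvette. Trypsinization can switch a nearly fully active sensor to baseline without any added GAP. Harvesting everything together would just switch everything off together, and ice is no guarantee against that.

The evidence comes from overexpressed TC10 in HEK293T cells, and it does not separate adhesion loss from other trypsin effects. Your RhoA sensor may be fine in suspension, so test it.

Prepare wild-type, constitutively active and inactive sensors, each attached and trypsinized. Excite near 433 nm, record 450 to 600 nm, and subtract a sensor-free blank. With R as the 527 nm signal over the 475 nm signal, work out (R − R_inactive)/(R_active − R_inactive), always using mutants from the same preparation. Near one, you can detect a GAP. Near zero, extra replicates will not rescue the screen.

If harvesting pulls a high value down, keep the cells attached throughout:

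1. Grow them in coated optical-bottom wells. Run your eight candidates beside sensor alone, both mutants, the blank, a known RhoA GAP such as p190RhoGAP, and an unrelated GAP.
2. Give them a gentle rinse at around 48 hours, try 3.7% formaldehyde for 15 minutes, and wash with PBS. Keep some attached controls alive to see whether fixing narrows the window.
3. Leave PBS on the cells and bottom-read several spots per well with the settings above. Switch to widefield ratio imaging if the plate glows too much.
4. Recheck the starting position and the known GAP before believing any negative.
5. Compare each candidate with sensor alone in at least three separate transfections, adding isolated catalytic domains if you can, since they may differ from full-length proteins. Any hit could still be indirect.

A low suspension baseline would be useful later, because it is just what you need for screening GEFs.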